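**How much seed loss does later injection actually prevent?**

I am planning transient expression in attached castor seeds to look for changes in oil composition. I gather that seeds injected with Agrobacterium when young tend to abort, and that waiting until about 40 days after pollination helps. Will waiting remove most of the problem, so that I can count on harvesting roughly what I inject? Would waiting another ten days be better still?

**Best answer:** Waiting makes the experiment feasible, but losses stay heavy. Injection at 20–30 days loses nearly everything within 20 days. At 40 days, you still lose half or slightly more. At 50, you lose between a third and a half, but oil synthesis is slowing, so 40 is the better bet for altering composition. Those expectations are for IN15 at 26°C with AGL1, so check stage and survival if your setup differs.

Survivors will not necessarily express the construct, either. Divide your target by survival times expression. Assuming 40% and 60% respectively, ten usable fruits at day 20 means injecting about 42 per construct.

Add fruits for harvests at days 5 and 10, confirm expression, and run empty-vector controls at matching ages. An early increase in a trace fatty acid can disappear by day 20, as with LfKCS under the glycinin promoter, so the last harvest alone could hide activity.

Go with 40 days and three harvests, and plan on 60% of the fruits being lost.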